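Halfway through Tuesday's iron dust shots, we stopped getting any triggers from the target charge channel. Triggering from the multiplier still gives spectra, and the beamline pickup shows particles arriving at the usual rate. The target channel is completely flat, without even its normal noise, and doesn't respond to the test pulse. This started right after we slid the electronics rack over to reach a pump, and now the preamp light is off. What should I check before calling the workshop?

The preamp has almost certainly lost power, most likely through a lead pulled loose when the rack moved. The dark light, missing noise and absent test pulse response all fit, and your other signals show that the beam and spectrometer are fine.

Before reaching in, stop the shots, ramp down the target bias and nearby high voltages, and make sure they are discharged. Then look at whatever feeds the preamp. If that supply or crate is dark too, check its mains plug, power strip, switch and breaker, including anything unplugged to reach the pump. If it is lit, switch it off and reseat the preamp power cable at both ends, along with the module supplying it. Look for bent or pushed-back pins, a detached earth strap, and cable trapped under the rack.

If the light stays off, unplug the preamp with the power off, then power the supply and measure its rails against the manual, commonly plus and minus 12 or 24 V. Voltage at the supply but not at the cable's far end means a broken lead, so swap it. No voltage at the supply points to a fuse or a tripped output. Check the cable for a short before fitting one fuse of the same rating, and stop if it blows again. A spare supply is also a quick test, provided the voltages and pinout match.

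Once the light is back, confirm that the noise and test pulse have their usual size, then raise the bias slowly to protect the input transistor. If it is lit but still flat, connect its output directly to a scope, since the signal cable may have been pulled too.

Call the workshop if correct power reaches the preamp and it stays dead, or if fuses keep blowing. Meanwhile you can run on the multiplier trigger, flagging those shots and Tuesday's later ones as lacking target charge. Leave a secured loop of slack for the next rack move.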